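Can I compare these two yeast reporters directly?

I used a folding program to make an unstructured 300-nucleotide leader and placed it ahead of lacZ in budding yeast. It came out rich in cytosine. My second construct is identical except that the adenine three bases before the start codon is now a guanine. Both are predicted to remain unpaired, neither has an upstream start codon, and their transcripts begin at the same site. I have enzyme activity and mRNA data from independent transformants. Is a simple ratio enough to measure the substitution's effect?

Best answer: Normalize each transformant's enzyme activity to its own lacZ mRNA, and then take your ratio. For an interval, log-transform the normalized values, calculate the difference between construct means with its 95% confidence limits, and convert back. Make sure the enzyme readings are background corrected and within the linear range.

The cytosine content would matter if you were cutting this leader into different lengths. Programs that avoid base pairs can enrich short C-rich motifs reported to dampen initiation in yeast. In a length series, their number climbs as the leader grows, so their repression gets credited to distance. There you would design them out and keep about 45 bases next to the cap unchanged.

Your two leaders have the same length and the same cap end, and every cytosine is in the same position. Whatever repressive motifs lie along the shared sequence are present in both. They might lower overall output, but nothing accumulates from one construct to the other. Keep the strains, and report the ratio as the effect of that start context substitution in this leader.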